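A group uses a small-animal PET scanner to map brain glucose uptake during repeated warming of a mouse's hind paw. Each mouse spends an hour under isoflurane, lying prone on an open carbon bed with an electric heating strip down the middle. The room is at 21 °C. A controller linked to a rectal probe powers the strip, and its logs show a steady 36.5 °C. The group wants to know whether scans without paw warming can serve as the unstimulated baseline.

**1. Do the logs show that the baseline is free of thermal stimulation?**

No. The mouse loses heat nearly everywhere and regains it through one strip. Contact temperature exceeds core by roughly (heat loss − metabolic heat) / (contact area × conductance per unit area), whatever powers the heater. Floor heating can bring the underside to 44–47 °C with the back near 35 °C. Heat nociceptors start firing around 40–42 °C.

**2. What should the group measure?**

With a mouse in the scanner and its core stable, they should place thin calibrated probes between skin and bed, over the strip, at mid-trunk and at the front. They should also record back, scalp and air temperatures, keeping all sites separate. Beds differ too much to borrow another's values.

**3. What if any contact reading exceeds about 39 °C?**

They should enclose the mouse in air near 36 °C, ideally on a grid, so the heater can run cooler. Rectum, back and belly should stay within about 0.5 °C of target. Earlier baselines may include noxious heat, although its effect on uptake would need testing.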